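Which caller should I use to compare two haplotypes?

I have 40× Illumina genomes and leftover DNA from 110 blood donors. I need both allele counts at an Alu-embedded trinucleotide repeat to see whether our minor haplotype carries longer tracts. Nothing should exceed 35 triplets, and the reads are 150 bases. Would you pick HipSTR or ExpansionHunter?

I would trust neither for exact counts. Both can disagree with long-read amplicons in most people carrying longer normal alleles, probably because few reads span the tract with usable flanks. How widely this holds across loci is uncertain.

Take SNP haplotypes from your genomes. Then amplify from unique flanks and collect roughly 3,000 spanning nanopore reads from every donor, including apparent homozygotes, who may hide a missed allele. Basecall everything with one model and genotype with TRGT. Even deep counts can be offset, so confirm a subset by capillary sizing.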